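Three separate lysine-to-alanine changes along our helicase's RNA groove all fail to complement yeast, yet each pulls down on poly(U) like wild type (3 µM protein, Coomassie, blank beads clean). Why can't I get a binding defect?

Each mutant probably keeps enough RNA contacts to saturate your pull-down. Losing one backbone contact from a long groove can weaken binding only modestly, even when the residue is essential in cells. At 3 µM protein, a wild type with a Kd of 30 nM and a mutant ten times weaker would occupy about 99% and 91% of the sites, which look identical by Coomassie. Long poly(U) also hides defects by favouring rebinding during washes.

How much one contact matters varies between proteins, so measure it for yours. The quickest check is to titrate protein from about 3 nM to 3 µM with fewer beads, at 150 and 300 mM salt, and detect by western blot. For actual affinities, use anisotropy with 1 to 5 nM of a labelled RNA about 15 nucleotides long.

If the curves still overlap, consider these causes:

- You may be testing the wrong nucleotide state. Many helicases, especially DEAD-box proteins, grip RNA tightly only with ATP, so compare with and without 2 mM AMP-PNP and magnesium.
- The lysines may matter for coupling, unwinding or binding a partner protein more than for RNA affinity. Measure RNA-stimulated ATPase activity and duplex unwinding, and test any known partners, since a defect with normal RNA binding would give you useful separation-of-function mutants.
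- The mutants may be unstable in yeast. Blot extracts alongside wild type before interpreting the failed complementation.

If you simply need a binding-dead control, combine the three changes or try lysine-to-glutamate substitutions, then confirm loss of binding by titration and folding by thermal shift.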